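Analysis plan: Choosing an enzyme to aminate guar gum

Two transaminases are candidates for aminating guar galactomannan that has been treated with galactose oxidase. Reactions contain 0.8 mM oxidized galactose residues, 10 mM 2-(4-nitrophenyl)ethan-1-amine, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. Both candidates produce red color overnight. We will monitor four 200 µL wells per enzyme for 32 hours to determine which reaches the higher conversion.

Conversions taken from stirred-up red suspensions would be wrong by an unknown amount in an unknown direction, because opaque wells read only semi-quantitatively. We will therefore measure the precipitate as a transparent deposit on the seal.

1. We will apply optically clear adhesive PCR film, record a baseline, and shake the plate inverted at 600 rpm and 37 °C so that liquid wets the adhesive.
2. At every time point, we will set it upright, average nine positions per well at 440 nm, and resume inverted shaking. The original film must stay on, since replacing it would remove the deposit and depress later readings.
3. We will fit a line to 0.1–1.0 mM pyruvate standards reacted to completion in the same way. Product (mM) equals (blank-corrected absorbance − intercept) / slope. Percent conversion equals 100 × product / 0.8, counting only oxidized residues.
4. After the final reading, we will peel and rinse the film, mount it on a clean plate, and read film and liquid separately to detect color trapped in gel.

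Independent support for this assay on polymers is thin, so direct product analysis will verify the preferred enzyme's yield.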